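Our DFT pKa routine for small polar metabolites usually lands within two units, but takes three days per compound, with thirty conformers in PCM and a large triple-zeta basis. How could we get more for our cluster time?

Your biggest saving is to stop giving all thirty conformers the large basis. A two-unit error usually comes mostly from solvation, so that expense buys little.

Search each protonation state with CREST using GFN2-xTB and ALPB water, remove duplicates, and rerank everything within about 6 kcal/mol using cheap solvated DFT single points. Optimize those within 3 kcal/mol using r2SCAN-3c or your present functional with 6-31+G(d,p). Reserve frequencies and triple-zeta single points for the few making up 90 to 95 percent of the population. Keep diffuse functions for the final anion energies, and optimize in solvent so that zwitterions survive. Running conformers as separate jobs on four to eight cores usually improves throughput too.

For accuracy, fit calculated deprotonation free energies against known pKas, using ten or so compounds per functional group. That often brings errors within a unit. Compare SMD with your PCM setup, and save explicit waters for phosphates and other multiply charged ions.

You can test the pruning for free by recalculating finished compounds from only their lowest one, three and five conformers. Keep the smallest set that stays within about 0.2 units of the full result. If you only need the numbers, use an empirical predictor for routine metabolites and spend cluster time on the unusual ones.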